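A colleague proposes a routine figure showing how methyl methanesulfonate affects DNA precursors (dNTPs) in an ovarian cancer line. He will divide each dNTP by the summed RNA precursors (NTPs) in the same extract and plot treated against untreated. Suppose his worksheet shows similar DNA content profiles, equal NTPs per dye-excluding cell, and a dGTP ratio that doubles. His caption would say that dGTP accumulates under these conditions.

The caption would be sound. Such ratios mislead when their denominator moves. In some human cancer lines, this drug doubles or triples major NTPs per cell, which can hide a gain or mimic a shortage. Because labs see different responses, the denominator has to be checked in one's own cells.

His worksheet already answers that point, since NTPs per intact cell are the same in both groups. A doubled ratio therefore means twice the dGTP per intact cell. He should make the figure as proposed.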